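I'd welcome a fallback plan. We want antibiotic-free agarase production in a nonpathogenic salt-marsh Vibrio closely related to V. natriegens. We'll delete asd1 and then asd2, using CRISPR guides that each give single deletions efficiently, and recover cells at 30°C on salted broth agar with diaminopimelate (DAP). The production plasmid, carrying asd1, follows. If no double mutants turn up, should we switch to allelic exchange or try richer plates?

Weak guides are what people usually blame, but your single deletions rule those out. The second round differs in making you dependent on an added molecule reaching the interior of an intact cell. Where membranes prevent that, you get a negative result that seems to be about something else. Immunologists meet this when antibodies can't reach the TIM-3 receptor inside cultured T cells, so that cells rich in it appear to have little.

For you, the stranded molecule would be DAP. Double mutants would arise and die without a wall precursor, leaving you to replace an editing method that works.

In V. natriegens itself, supplying DAP appears not to compensate for losing its synthesis, and changing method or enriching the medium is unlikely to help. Poor import is only a proposed explanation, and your isolate may differ, but I would move the complementing gene ahead of the last deletion. Express asd1 constitutively from a plasmid with no guide target or homology arms, and with an origin and marker compatible with the editing plasmid. Select for both while deleting asd2, and edit an empty-vector control on DAP. Screen by PCR from outside the arms. If deletions appear only with complementation, keep a working copy present at every later stage.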